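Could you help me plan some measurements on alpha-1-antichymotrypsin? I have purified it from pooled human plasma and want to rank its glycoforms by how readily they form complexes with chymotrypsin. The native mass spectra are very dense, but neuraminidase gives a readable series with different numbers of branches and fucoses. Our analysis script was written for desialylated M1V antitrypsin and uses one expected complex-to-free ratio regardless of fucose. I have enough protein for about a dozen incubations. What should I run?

Begin by giving each glycoform its own reference in the script. The shared value suits desialylated M1V, where core fucose remains attached but loses its effect, apparently because it works through the sialylated tips. Antichymotrypsin behaves differently. After desialylation, one fucose or extra branches still favor complex formation, while increasing antennary fucose reduces it. Every digestion is a possible change in function and must be checked on the protein at hand.

1. Prepare untreated and desialylated aliquots, and add the same substoichiometric chymotrypsin dose to each. Make at least three independent sets. This comparison matters most, because it shows whether your ranking survives the cleanup.
2. Confirm that digestion is complete. A remaining sialic acid adds 291 Da and is easily mistaken for two fucoses at 292 Da.
3. Pair peaks that differ only by one fucose, 146 Da, keeping branching and sialylation matched. Separate any genetic variants in the pool, since they may respond differently.
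4. Calculate R = complex intensity/free inhibitor intensity for each glycoform, then F = R(monofucosylated)/R(non-fucosylated). Do this in both preparations wherever the peaks resolve. Merge references only when F and its uncertainty fall within your assay tolerance around one. Inspect surprising values for overlapping adducts.
5. Digest another aliquot with neuraminidase and galactosidase to distinguish linkages. Antennary fucose protects one galactose, so that isomer ends up 162 Da heavier than the core isomer. If GlcNAc adducts interfere, add N-acetylglucosaminidase to widen the gap to about 365 Da. This trimming is a further perturbation, so a lack of binding differences afterward does not exclude them in intact protein.
6. Locate the fucoses by glycoproteomics, because intact mass cannot tell you which site carries them.

Label every ranking with its treatment. If the untreated spectra remain unreadable, restrict your conclusions to desialylated protein. Report the values as intensity ratios, since they are not equilibrium binding constants.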